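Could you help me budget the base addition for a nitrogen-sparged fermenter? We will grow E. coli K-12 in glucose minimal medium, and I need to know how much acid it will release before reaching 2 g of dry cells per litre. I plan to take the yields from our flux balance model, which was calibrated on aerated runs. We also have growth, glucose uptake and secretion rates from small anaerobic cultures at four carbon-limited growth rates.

The ATP maintenance fitted to culture data is a residual that absorbs whatever ATP the model thinks the cells make. Its growth-associated and non-growth-associated parts total about 70 mmol/gDW/h in fast aerobic E. coli, but only about 20 anaerobically, almost regardless of growth rate. Your current model would ferment extra glucose to pay that difference, overstating acid per gram of cells and therefore base demand.

Replace those parameters first. Close oxygen uptake, fix each anaerobic culture's measured growth and succinate secretion, and find the maintenance flux J at which minimum glucose uptake matches the measurement. Fit J = NGAM + GAM × μ against growth rate μ, allowing a flat line. Use NGAM as the maintenance reaction's lower bound and GAM as the biomass reaction's ATP hydrolysis term.

Results differ between laboratories, so test the model against acetate, ethanol and formate rates kept out of the fit. Then multiply predicted acid equivalents per gram by the biomass you will grow, and account for ammonium uptake and buffering at your working pH.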